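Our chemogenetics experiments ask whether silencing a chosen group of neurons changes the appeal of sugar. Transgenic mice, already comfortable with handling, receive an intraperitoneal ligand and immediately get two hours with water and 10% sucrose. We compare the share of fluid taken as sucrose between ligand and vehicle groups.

Inject vehicle before sessions every day until ligand testing, and proceed only when water intake has settled.

1. Measure water over four uninjected sessions for reference. Unfamiliar injections can raise it, lowering preference even though sucrose drinking holds.
2. Keep practice injections on consecutive days, because the rise can persist with alternate-day dosing.
3. Require three successive injected sessions with water and preference back in range, because steady sucrose intake can hide the problem. This threshold is unvalidated and lines may differ, so chart your own animals' vehicle response.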